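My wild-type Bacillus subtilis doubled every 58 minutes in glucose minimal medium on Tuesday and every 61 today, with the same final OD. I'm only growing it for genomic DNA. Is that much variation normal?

Yes, that's normal. Three minutes is about 5%, which small differences in temperature, aeration or the OD points you fitted can easily explain, and it won't affect your genomic DNA. Go ahead and harvest, ideally in late exponential phase, when the cells are plentiful and still lyse readily with lysozyme.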